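Fluorescent reporters let yeast researchers ask whether one cell can respond to mating pheromone and osmotic stress together. When sorbitol supplies the stress, the combination kills many cells by an unknown route. These stop producing reporters and may shine red, faking an either-or choice. Any demanding treatment can thus make casualties look like a regulated response.

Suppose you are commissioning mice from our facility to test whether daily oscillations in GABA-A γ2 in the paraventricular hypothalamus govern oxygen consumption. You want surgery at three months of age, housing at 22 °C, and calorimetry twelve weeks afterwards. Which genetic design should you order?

With a straight deletion, the demanding treatment is months of disinhibition, and the deceptive signal is a flattened metabolic rhythm. Adult neurons lacking γ2 can seem merely disinhibited at four weeks but die by eight to twelve, probably from overexcitation. You would risk attributing a lesion's effects to the oscillation, and calorimetry offers no way to exclude dead cells.

We recommend floxed γ2 combined with a Cre-activated constitutive copy, with Cre injected in adulthood. Ask us to confirm constant, near-normal protein at four times of day and continuing inhibitory currents. Order extra animals for cleaved caspase-3 staining and reporter-independent neuron counts at weeks four, eight and twelve.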